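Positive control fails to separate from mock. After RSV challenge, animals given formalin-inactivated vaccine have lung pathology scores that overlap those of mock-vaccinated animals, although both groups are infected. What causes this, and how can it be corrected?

The likeliest cause is a formalin-inactivated RSV (FI-RSV) preparation that primes poorly at the dose used, since enhancement varies considerably with lot and dilution. Assuming cotton rats, I would consider these causes in order:

1. The vaccine lot or dose is wrong. Too little antigen fails to prime, while too much can protect enough to blunt disease. Obtain a lot with demonstrated enhancement, commonly a Lot 100 type preparation used near 1:100, and give 100 µL intramuscularly on days 0 and 28, with challenge on day 49. Resuspend it well and never freeze it, because freezing damages alum.
2. The scoring hides the difference. Peribronchiolitis occurs in ordinary infection too, so summed scores can overlap. Have alveolitis and interstitial pneumonia scored separately and blind, using lungs inflated uniformly with formalin, since collapsed tissue mimics thickened septa.
3. The mock background is high. Serum and cell proteins shared by a mock vaccine and the challenge stock can cause inflammation themselves. Use a purified or serum-free challenge stock, and include both PBS and mock-antigen groups.
4. The timing or challenge is off. Harvest on day 5 after about 10^5 PFU in 100 µL, given intranasally under anesthesia so that it reaches the lungs. Going up to 10^6 PFU of A2 may raise alveolitis in the mock group too.

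Start with the material you already have. Rescore the slides and check which group is abnormal against historical controls: low scores in both suggest failed priming or timing, whereas high scores in both suggest background inflammation. Then test prechallenge sera. Properly primed animals usually have RSV-binding IgG with little neutralizing activity, so absent binding antibody points to the vaccine. Raised lung IL-4, IL-5 or IL-13 would support successful priming despite unconvincing histology.

If the cause remains unclear, pilot your lot at 1:25, 1:100 and 1:400 beside a proven lot and mock controls, with six to eight animals each. Until the positive control separates, the study cannot show that a candidate is free of enhancement risk.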